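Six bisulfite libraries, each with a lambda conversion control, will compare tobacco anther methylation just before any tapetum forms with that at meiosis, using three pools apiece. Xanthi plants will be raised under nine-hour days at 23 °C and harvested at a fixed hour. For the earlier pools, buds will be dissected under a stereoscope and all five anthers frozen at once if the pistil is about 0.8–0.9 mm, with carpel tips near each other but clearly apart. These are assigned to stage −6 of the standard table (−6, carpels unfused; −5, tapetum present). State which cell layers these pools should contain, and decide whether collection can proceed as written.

An anther that has not yet made a tapetum should have an epidermis around central connective and provascular tissue, with archesporial cells or their primary parietal and sporogenous derivatives in the four corners. There should be no distinct endothecium, middle layer or tapetum. Yet the feature being scored belongs to the pistil, and none of these internal layers can be resolved under a stereoscope.

Suppose the early and meiotic pools differ clearly in methylation. What else could produce that? Unequal conversion would show in the lambda controls, time of day is fixed, and three pools per stage would expose an odd sample. But anthers with a newly formed tapetum could also differ from meiotic ones. The result would look just as convincing while describing a different developmental interval.

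Suppose instead that little differs. Methylation might be stable, or the changes accompanying tapetum formation might already have happened in the early pools. With all five anthers frozen and extracted, no anatomy would remain to distinguish these readings.

How securely, then, do separate carpel tips exclude a tapetum? The quoted table says that carpels are unfused at −6, but it does not say that they finish fusing before the tapetum appears. Fusion is gradual, and tips already approaching each other could belong to a bud entering −5. Nor need the two organs keep the table's relative timing in Xanthi under nine-hour days. The narrow pistil range should make the pools consistent, but they could be consistently late. That is only a risk, though it falls on the very boundary that defines the experiment.

Collection of the early pools should wait for one calibration. Cut semithin transverse sections of anthers from about a dozen buds grown under these conditions, with measured pistils below, within and above 0.8–0.9 mm. If buds throughout that range show parietal and sporogenous cells without a tapetal layer, collect as written. If any already show a forming tapetum, move to the largest pistil size at which it is consistently absent.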